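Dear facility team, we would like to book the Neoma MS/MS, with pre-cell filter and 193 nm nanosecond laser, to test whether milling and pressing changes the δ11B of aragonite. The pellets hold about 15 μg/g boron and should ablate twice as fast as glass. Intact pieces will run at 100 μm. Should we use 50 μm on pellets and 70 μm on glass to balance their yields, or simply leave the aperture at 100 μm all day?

Users generally ask about calcium scatter from such a calcium-rich matrix, but the filter eliminates that background.

Your choice really concerns which property to hold constant between standard and samples. Bracketing removes an error when both are alike in whatever controls it, and balancing some other quantity can pull them apart in the one that counts.

On our instrument, beam width appears to be what counts. Carbonate reads too high when its beam exceeds the glass's, despite the decrease predicted by plasma loading and seen on older machines. Coarser aerosol is one untested explanation. Under your first scheme, the intact pieces would read heavy against the 70 μm glass, while the pellets would merely lose precision. You could end up reporting that milling lowers δ11B when it does nothing.

Please take the second scheme. Equal diameters give the least bias here even when a pellet sheds material twice as fast as the glass, so there is no need to balance yields. We will use 4.5 J/cm², 12 Hz and one ablation mode for all three materials. Because 100 μm is above the well-tried range of 50–80 μm, we will check accuracy with both pressed and intact secondary carbonates. If 80 μm already gives about 40 mV of 11B on our 10^11 Ω amplifiers, we suggest bringing everything down to that together.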